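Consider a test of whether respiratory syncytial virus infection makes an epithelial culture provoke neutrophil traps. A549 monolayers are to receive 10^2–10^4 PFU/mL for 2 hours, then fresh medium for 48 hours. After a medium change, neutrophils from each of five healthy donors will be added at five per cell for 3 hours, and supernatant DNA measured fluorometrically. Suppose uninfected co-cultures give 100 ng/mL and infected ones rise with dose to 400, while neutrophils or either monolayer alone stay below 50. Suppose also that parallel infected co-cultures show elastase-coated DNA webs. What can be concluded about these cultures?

My first question is whether the extra DNA could simply come from dying infected epithelium. Each monolayer alone and the neutrophils alone give less than 50 ng/mL, so their summed background is below 100, far short of 400. Neutrophils might damage infected cells and release some epithelial DNA, but the elastase-coated webs independently show that traps form. That possibility limits how much of the signal I can assign to traps without overturning the finding.

I also wonder whether the tumour origin of A549 matters. It could influence the baseline, but the same line is present in uninfected wells, so it cannot by itself explain a rise with viral dose. It would matter for a claim about normal airway epithelium, whereas the question here concerns these cultures.

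I conclude that infection makes these A549 cultures provoke trap release from healthy donors' neutrophils, with extracellular DNA rising with dose to about four times the uninfected co-culture level. The trigger could be the infected cell surface, secreted mediators or virus released during the three hours. The experiment does not separate those routes, but any of them supports that conclusion.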